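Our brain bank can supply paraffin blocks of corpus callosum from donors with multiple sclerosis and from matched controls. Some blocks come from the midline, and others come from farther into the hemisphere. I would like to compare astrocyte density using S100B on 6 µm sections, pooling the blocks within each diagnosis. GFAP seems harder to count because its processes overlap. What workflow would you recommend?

Choose the marker by how many astrocytes it finds in each location and diagnosis, and consider ease of counting afterward. In thin paraffin sections from young adult mice, S100B can miss a third or more of GFAP-positive cells in the lateral corpus callosum while labeling nearly all at the midline. Human tissue may differ, but a similar gap could turn an uneven mix of blocks into an apparent disease effect.

Match sampling positions between groups, and analyze midline and lateral blocks separately. Include GFAP by default, reporting GFAP-positive cells because its coverage may also be incomplete.

Before the main run, co-stain about three donors per group for S100B, GFAP and DAPI, ideally adding SOX9. Take z-stacks with identical settings and, working blind, count confirmed astrocyte bodies lacking S100B, using the midline as the intended positive control. Also check for S100B-labeled oligodendrocytes, first trying an oligodendroglial co-stain.

Keep S100B if it misses few astrocytes in both groups. If it misses many, or the share differs by diagnosis, use a marker or combination with better local coverage.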